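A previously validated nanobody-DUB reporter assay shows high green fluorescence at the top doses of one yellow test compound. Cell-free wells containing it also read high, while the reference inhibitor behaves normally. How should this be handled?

Treat this as compound interference, most likely autofluorescence, and don't score the affected doses as activity. A high signal without cells cannot come from the reporter, and the normal reference inhibitor response says the assay itself is working. The other compounds' results can stand.

The remaining question is whether real activity is hiding underneath. I'd settle that with one plate:

- Run the full dilution series in medium alone, in parental cells lacking the reporter and in reporter cells, using the same incubation and read settings. Parental cells matter because compounds can accumulate or become brighter inside cells.
- Read the plate, wash two or three times into clear, compound-free buffer, and read again promptly. Free compound should wash away, while a change in reporter abundance should persist.
- Inspect the top doses under the microscope and check viability. Precipitate can scatter light, and dying cells can add green autofluorescence. If you see crystals, lower the top concentration.

If parental and reporter cells show the same increase, the signal is explained by the compound. If reporter cells show a reproducible difference from vehicle at doses where both blanks are clean, that is worth following up. Keep the expected direction in mind: if the DUB stabilises your reporter, an inhibitor should lower green fluorescence, so this artefact could be masking a hit.

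Subtracting dose-matched parental background is reasonable when it is small relative to the reporter signal. It becomes unreliable when background dominates, particularly as a yellow compound can also absorb blue excitation light. Fit only the unaffected doses, and don't quote a potency if they fail to define a curve.

If the compound matters, measure reporter abundance by western blot with a loading control, which avoids the optical problem altogether. For a whole series of similar compounds, a far-red readout may be worth setting up. Otherwise, record it as not evaluable at the interfering concentrations and move on.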